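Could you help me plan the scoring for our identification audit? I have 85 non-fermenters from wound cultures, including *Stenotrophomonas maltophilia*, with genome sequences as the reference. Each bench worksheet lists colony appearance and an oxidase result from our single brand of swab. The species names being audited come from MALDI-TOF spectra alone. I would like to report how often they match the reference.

Oxidase readings for *S. maltophilia* can vary between products. This matters when biochemical software, such as MicroScan's, builds the entered reading into its code, because a positive can then change the species reported. Your names come entirely from spectra, so the swab cannot have influenced them, and this audit needs no second oxidase product.

Score it as you intended. Apply the instrument's usual acceptance threshold, compare each name with its genome reference, and divide the accepted, correct identifications by all 85 isolates. Give a confidence interval, and list wrong and unidentified results separately.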